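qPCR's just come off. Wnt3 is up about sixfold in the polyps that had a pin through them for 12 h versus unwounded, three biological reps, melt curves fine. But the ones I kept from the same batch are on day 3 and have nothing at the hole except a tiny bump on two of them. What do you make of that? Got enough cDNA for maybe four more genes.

It looks as though the wound switched on Wnt3 but didn't establish a lasting organiser. The two results are compatible, because injury itself induces Wnt3, and making a head requires that expression to become self-sustaining. If the polyps kept their heads, that's the likeliest explanation, since an existing head strongly suppresses new ones. If head and foot were off, check the strain. AEP, the parent of most transgenic lines, raises Wnt3 too but makes few or no ectopic heads, whereas Basel and 105 do form them.

Day 3 is also a little early. Separate the two with bumps and follow everything to day 7. Tentacles on a bump that stays attached suggest an ectopic head, whereas one that forms a foot and detaches is a bud.

I'd spend the cDNA on Wnt9/10c as a second early Wnt, Sp5 for negative feedback, Brachyury (HyBra1) as an early head gene, and Wntless for Wnt secretion. These show how broad the wound response is, but all four can rise without a head following. Flat results are weaker evidence, as whole polyps dilute a local signal. If you've used only one reference gene, swap Wntless for a second.

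Next time, pin intact animals beside ones lacking head and foot, with trimmed Basel as a positive control, about 25 each for scoring, plus extras to sample at pin removal and on day 4. Take just the ring around the hole, so that head Wnt3 doesn't confuse things. I'd expect expression to persist, and tentacles to follow, mainly in trimmed animals. If only Basel responds, suspect your strain.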